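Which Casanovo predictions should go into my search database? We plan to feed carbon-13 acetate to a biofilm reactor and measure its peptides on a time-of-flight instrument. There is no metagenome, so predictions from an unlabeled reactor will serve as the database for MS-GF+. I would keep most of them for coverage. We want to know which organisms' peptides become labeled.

Best answer: Start with only predictions scoring above 0.99, then search at a 1% spectrum-level false discovery rate. In a mock community containing carbon-13-labeled E. coli, permissive databases let same-mass variants outscore reference peptides and take their spectra, so the wrong sequence gets credit for the label.

That cutoff is unproven for your biofilm and instrument. Search a few replicates separately at 0.99 and 0.95, counting labeled peptides that match known proteins in at least two samples. Stay at 0.99 unless it loses more of those peptides than it gains.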